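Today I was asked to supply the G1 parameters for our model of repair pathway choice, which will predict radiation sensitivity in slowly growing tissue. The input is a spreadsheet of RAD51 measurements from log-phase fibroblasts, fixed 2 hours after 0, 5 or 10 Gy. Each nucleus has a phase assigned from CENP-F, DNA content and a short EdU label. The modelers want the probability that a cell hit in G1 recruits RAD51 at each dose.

I should get a parallel run with mitosis blocked before fitting anything. The model needs phase at irradiation, and the spreadsheet gives phase at fixation. Even at 10 Gy, a G2 or mitotic cell may divide within 2 hours and add two damaged nuclei to my G1 rows. It had finished replicating before the EdU arrived, so no column identifies its daughters. My entire parameter could be carry-over.

I will request every dose, including zero, with vehicle and with 50 ng/mL nocodazole, added 1 hour ahead and left on until fixation. We need three experiments with roughly 200 G1 nuclei per condition, omitting early S, mitotic and 4N cells. Irradiated S/G2 cells must still show foci in nocodazole, or I cannot interpret a loss.

My estimate will be the positive fraction in blocked, irradiated G1 cells minus that in blocked shams. Any extra response in vehicle probably came through division. This artifact is not widely tested, so I cannot borrow a correction factor. Meanwhile, I will label the existing values "G1 at fixation" and leave the parameter unset.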